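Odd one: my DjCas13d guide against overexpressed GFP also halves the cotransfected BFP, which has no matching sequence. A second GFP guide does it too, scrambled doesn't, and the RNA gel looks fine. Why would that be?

This is almost certainly collateral cleavage. Once Cas13d binds its target, it also cuts nearby unrelated RNAs, and overexpressed GFP keeps a lot of enzyme active. Two guides doing it while scrambled doesn't argues strongly against a chance off-target match. A normal gel doesn't exclude it, because it mostly shows rRNA. Despite its high-fidelity label, DjCas13d can disturb hundreds of genes when its target is abundant, while leaving rRNA looking intact.

For the next transfection, I'd do the following:

1. Run the GFP guides with BFP but no GFP plasmid. BFP should recover if the effect needs the target, which is the quickest test.
2. Titrate GFP plasmid down 3-, 10- and 30-fold, keeping total DNA constant with empty vector. BFP loss should shrink as the target falls.
3. Include a catalytically dead DjCas13d, which should spare BFP, and a GFP-only well to exclude bleed-through into the BFP channel.

If you need high expression, I'd switch to hfCas13d with the same spacers, which usually gives similar knockdown with much less collateral damage. That advantage may not hold everywhere, so compare BFP with targeting and scrambled guides for each enzyme at 24 to 48 hours, and use siRNA if it still falls. Otherwise, lower the target through a weaker promoter or a single integrated copy. Less DjCas13d and an earlier readout may help, but the damage can persist even with weak knockdown.

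Meanwhile, don't normalise to BFP or gate on it, since that will distort your knockdown estimate. Report both colours separately against scrambled, and keep BFP as a handy collateral sensor.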